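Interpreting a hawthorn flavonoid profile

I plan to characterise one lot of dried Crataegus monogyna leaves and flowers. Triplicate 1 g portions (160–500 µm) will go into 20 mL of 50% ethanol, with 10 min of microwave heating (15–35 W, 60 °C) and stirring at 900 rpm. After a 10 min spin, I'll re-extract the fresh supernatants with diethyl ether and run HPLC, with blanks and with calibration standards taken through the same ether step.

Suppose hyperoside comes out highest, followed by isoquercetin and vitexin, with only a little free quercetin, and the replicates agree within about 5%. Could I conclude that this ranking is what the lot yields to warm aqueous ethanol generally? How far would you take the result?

If this ranking proved wrong despite clean blanks and tight replicates, the fault would probably lie in something every portion experiences and the standards do not. Microwave heating is one such step, since it could degrade flavonoids reproducibly. To reorder them, however, it would have to destroy a substantial share of one relative to another. Ten minutes at 60 °C in stirred aqueous ethanol is mild, and these glycosides generally need stronger heat or acid to break down appreciably. Stirring limits hot spots, and the low free quercetin argues against extensive hydrolysis.

The ether step is the other candidate, because glycosides partition poorly into ether while quercetin transfers readily. Uncorrected, that would distort the profile badly. Here each standard undergoes the same partition, so recovery differences largely cancel, provided the standards start in 50% ethanol at the same phase ratio. The plant matrix could shift recovery somewhat, but would probably affect the similar isomers hyperoside and isoquercetin alike. Calibration cannot, however, reveal very polar constituents that stay behind, such as vitexin rhamnoside, which is often abundant in hawthorn.

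The ranking can reasonably be taken as what this lot yields to warm, roughly 50% ethanol, among the compounds measured, and conventional heating should give the same order. Neighbours differing by only about the replicate scatter should be treated as tied. The result does not establish absolute yields under other conditions, the composition of other lots, or that hyperoside is the most abundant of all the flavonoids present.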